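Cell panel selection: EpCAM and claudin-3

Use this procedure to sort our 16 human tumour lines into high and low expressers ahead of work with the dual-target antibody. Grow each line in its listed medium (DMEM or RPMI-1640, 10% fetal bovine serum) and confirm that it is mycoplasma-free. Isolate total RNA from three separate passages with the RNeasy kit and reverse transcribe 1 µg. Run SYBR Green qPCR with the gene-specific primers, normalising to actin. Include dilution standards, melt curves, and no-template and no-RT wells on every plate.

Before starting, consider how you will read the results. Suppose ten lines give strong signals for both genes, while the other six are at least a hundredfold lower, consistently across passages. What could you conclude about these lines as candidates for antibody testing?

SYBR Green responds to any double-stranded DNA, so the first question is whether a line without the transcripts could look positive. Primer dimers or genomic DNA could give a signal, particularly for CLDN3, which has no introns for primers to span. However, genomic DNA sufficient to mimic strong expression would amplify almost as early in the no-RT wells, and dimers would show in the melt curves and no-template wells. With those controls clean, a non-expressing line gives late or no amplification, as the six low lines do.

The antibody needs surface protein, which qPCR does not measure. Translation, trafficking and EpCAM cleavage can shift surface protein per transcript severalfold, enough to reorder lines within a group. Erasing the split would require roughly a hundredfold compensation, for both proteins. That is unlikely for two epithelial membrane proteins whose presence largely follows the cell's transcriptional state. Differences in actin expression between lines or media are likewise too small, at perhaps one or two cycles against a gap of nearly seven or more.

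The ten lines can therefore be classed as high expressers of both genes and are sound candidates for antibody testing, while the six serve as low-expressing comparators, though not necessarily antigen-free ones. Flow cytometry on intact cells, as the first step of the antibody work, should reproduce the broad split. Using a separate antibody for each target will also give the surface levels and ranking among the ten that transcript measurements cannot supply.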